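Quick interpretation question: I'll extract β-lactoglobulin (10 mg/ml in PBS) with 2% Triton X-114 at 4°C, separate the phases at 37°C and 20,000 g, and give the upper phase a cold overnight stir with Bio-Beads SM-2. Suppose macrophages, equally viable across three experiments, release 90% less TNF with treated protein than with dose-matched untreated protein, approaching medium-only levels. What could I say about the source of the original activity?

I start with what TNF reports: macrophage activation by anything in the sample. Traces of lipopolysaccharide are enough, and Triton X-114 draws it into the detergent phase while soluble β-lactoglobulin stays above. Bacterial lipopeptides partition similarly. If there were no contaminant and the protein itself were the stimulus, I'd expect activity to survive at a matched dose.

Could treatment have unfolded an active protein? It would have to inactivate most of the molecules to explain a 90% fall. This is a compact, disulfide-stabilised protein meeting a mild nonionic detergent far below its melting temperature, so I find that unlikely. Dose matching also covers losses on the beads, provided concentration is measured afterwards.

Could leftover detergent hide a response? Equal viability argues against killing, though it doesn't exclude subtler suppression. But phase separation removes most of the Triton, the beads strip the remainder efficiently, and dilution into medium lowers it further. Nearly abolishing TNF with that residue, without harming cells, seems unlikely. I'd check by adding a submaximal dose of lipopolysaccharide to the treated protein and comparing it with the same dose alone.

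I would conclude that most of the original activity came from a detergent-extractable contaminant, most probably endotoxin, and that β-lactoglobulin itself induces little TNF at this dose. To name lipopolysaccharide specifically, I'd measure endotoxin before and after extraction and show that TLR4 blockade suppresses the response to untreated protein.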